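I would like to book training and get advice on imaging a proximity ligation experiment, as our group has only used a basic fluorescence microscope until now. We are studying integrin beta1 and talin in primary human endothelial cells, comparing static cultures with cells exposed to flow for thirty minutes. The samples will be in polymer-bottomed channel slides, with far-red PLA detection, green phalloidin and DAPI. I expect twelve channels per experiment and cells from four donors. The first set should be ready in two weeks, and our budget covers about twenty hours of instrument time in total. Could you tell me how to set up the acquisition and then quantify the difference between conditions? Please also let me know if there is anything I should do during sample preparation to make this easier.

Let's book two hours of confocal training for when your first slides are ready, leaving four hours per donor and two spare. Please send your availability.

Start with 63x oil, sequential channels, 1 Airy unit, 0.1 µm pixels and 0.4 µm steps. Choose five central fields per channel using phalloidin, keeping settings identical and unsaturated. In CellProfiler, measure dots per cell and per area, since flow can change spreading, plus dot size and intensity, since clustering in adhesions may enlarge dots without adding more. Labs differ on this, so check which measure best separates untreated from manganese-activated controls. Use that to compare conditions paired by donor (n = 4).

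Fix immediately after flow, give static cells matching medium changes, and process both together with identical amplification times. Include single-antibody controls and ideally a talin knockdown. Never let channels dry, add phalloidin after PLA, and use non-hardening mountant. Please check your slides have coverslip-thickness bottoms and which immersion oils they tolerate, as some damage polymer.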